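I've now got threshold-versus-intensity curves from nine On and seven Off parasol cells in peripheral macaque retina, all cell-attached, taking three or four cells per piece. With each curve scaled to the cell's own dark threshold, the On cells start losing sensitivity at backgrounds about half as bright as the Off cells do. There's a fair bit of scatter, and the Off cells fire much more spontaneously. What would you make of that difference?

I'd treat the difference as plausible but not yet established. Twofold is only 0.3 log units, and your sixteen cells come from about four or five pieces, so you have fewer independent observations than it seems. I'd check three explanations, all with the data you already have.

- Differences between pieces are my first suspect. Cells in a piece share their bleaching history and health, so a couple of sensitive pieces contributing mostly On cells could produce this. Plot the log background that doubles threshold by piece, and see whether On falls below Off within each.
- Your threshold definition may treat the types differently. A fixed spike count criterion ignores the Off cells' greater noise, and their response to increments clips once firing pauses completely. Recompute threshold as the flash giving 75% correct discrimination from blank trials at the same background.
- The dark thresholds may be setting the bend. If maintained firing adds noise that raises Off thresholds in darkness, more background is needed to raise them further. Also, weak On parasol responses are suppressed in darkness, and earlier backgrounds seem to ease this, so later cells in a piece may have different dark thresholds. The size of that effect is uncertain, so compare first cells with later ones. Scaling hides both effects and carries any error in the dark point through the whole curve. Plot the unscaled thresholds: if they converge on brighter backgrounds, the difference is mainly in dark sensitivity.

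I'd then fit each unscaled curve in log coordinates, with dark threshold and bend both free, and check that the slopes are similar. Take one On minus Off difference in log bend position per piece, and report the mean and confidence interval, along with the number of animals.

If the gap survives, a circuit explanation is reasonable. Both types share the rod bipolar pathway at low light levels, so it would point to processing after the AII amacrine cell, where On signals are known to be more strongly thresholded near darkness.

If it remains ambiguous, record neighboring On and Off pairs in alternating order, taking both dark thresholds before the piece sees any background. Track drift on a repeated background near 0.05 R*/rod/s, checking that Off responses are also linear and repeatable there. Additional pieces will help more than additional cells per piece.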